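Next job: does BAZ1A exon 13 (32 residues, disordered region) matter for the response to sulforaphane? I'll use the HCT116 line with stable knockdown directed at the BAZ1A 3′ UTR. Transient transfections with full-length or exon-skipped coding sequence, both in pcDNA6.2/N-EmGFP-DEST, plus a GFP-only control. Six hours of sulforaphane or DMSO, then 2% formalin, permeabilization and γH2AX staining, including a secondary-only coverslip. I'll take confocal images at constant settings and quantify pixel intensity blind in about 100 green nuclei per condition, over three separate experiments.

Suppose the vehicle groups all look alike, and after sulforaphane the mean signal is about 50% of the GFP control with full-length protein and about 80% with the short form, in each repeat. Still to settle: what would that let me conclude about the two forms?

Let's follow one cell. Its hairpin suppresses endogenous BAZ1A but spares our constructs, which lack the 3′ UTR. It makes the fusion protein, spends six hours in sulforaphane and is fixed. Transfection stress is shared, and the matching vehicle groups argue against a baseline difference.

Could the short form simply be scarcer, or disappear faster during treatment? We have reductions of 50 and 20 percentage points, so a proportional dose effect would need roughly 2.5 times less short protein. That is possible, but unlikely with the same vector and tag, a deletion of about 2% of the protein, and scoring restricted to nuclei that are still green at fixation. We can also check it in our existing images by comparing γH2AX at matched nuclear GFP intensity.

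So we can conclude that full-length BAZ1A limits sulforaphane-induced γH2AX more effectively than the exon-skipped form, which appears to retain partial activity. Exon 13 therefore contributes to this response, and the GFP comparison should confirm that dose does not explain the gap. Because γH2AX reports damage signalling, we cannot yet say whether the difference reflects fewer breaks, faster repair or altered signalling.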